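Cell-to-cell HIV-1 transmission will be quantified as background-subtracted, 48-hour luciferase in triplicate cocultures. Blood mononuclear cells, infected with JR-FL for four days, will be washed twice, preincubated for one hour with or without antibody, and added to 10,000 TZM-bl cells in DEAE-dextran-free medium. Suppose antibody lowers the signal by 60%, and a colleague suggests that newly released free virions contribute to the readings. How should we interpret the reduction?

The reduction will be read as approximately 60% inhibition of cell-to-cell transmission at the antibody concentration tested.

The colleague is right that donor cells will keep releasing virions, since washing removes only those already present. To change the interpretation, however, those virions would have to generate a substantial share of the luciferase. Cell-free JR-FL infects TZM-bl cells poorly without DEAE-dextran, whereas transfer through cell contact has little need of it. Leaving it out of the medium therefore makes the readout predominantly contact-dependent. In addition, free virus must build up again after the washes and still leave time for reporter expression within 48 hours, while infected donors can begin transmitting as soon as they settle on the targets.

A small residual contribution would barely move the result. If, for illustration, free virions supplied 5% of the untreated signal and the antibody blocked all of them, the cell-to-cell component would have fallen from 95 units to 40, which is 58% inhibition. Even a 10% share would give about 56%. For neutralization of free virus to explain the entire reduction, that route would have to supply at least 60% of the signal, which is implausible for JR-FL in this medium.

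We will therefore calculate inhibition from the background-subtracted triplicate means and report it with its variability, with about 40% of transmission persisting relative to cocultures without antibody.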